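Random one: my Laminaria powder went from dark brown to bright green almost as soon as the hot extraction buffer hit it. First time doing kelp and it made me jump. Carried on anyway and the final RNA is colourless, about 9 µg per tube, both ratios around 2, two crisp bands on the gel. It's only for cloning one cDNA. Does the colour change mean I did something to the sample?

No, you did nothing wrong. Kelp normally turns green when it gets hot, just as it does when blanched for cooking. The brown comes from fucoxanthin, which absorbs green light while bound to the light-harvesting proteins. Hot buffer and detergent unfold those proteins and release the pigment, which shifts towards yellow-orange and lets the chlorophyll show through. It says nothing about the state of the RNA.

Your results are what count, and colourless RNA with both ratios around 2 and two crisp ribosomal bands is a very good first kelp prep. With 9 µg you have plenty, so go ahead with the cloning.

- Reverse transcribe about 1 µg with oligo(dT), treating with DNase first if you haven't already.
- Use about 1 µL of cDNA in a 25 to 50 µL PCR with a proofreading polymerase. Kelp genes can be fairly GC-rich, so try 3 to 5% DMSO or the GC buffer if the product is weak.
- If you get no band, try the cDNA diluted tenfold, since traces of polysaccharide can inhibit PCR despite good ratios. Brown algal transcripts also often have long 3′ UTRs, so random hexamers or a gene-specific RT primer may reach the coding region better.

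Keep the remaining RNA in aliquots at −80 °C, and expect the same green flash next time.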